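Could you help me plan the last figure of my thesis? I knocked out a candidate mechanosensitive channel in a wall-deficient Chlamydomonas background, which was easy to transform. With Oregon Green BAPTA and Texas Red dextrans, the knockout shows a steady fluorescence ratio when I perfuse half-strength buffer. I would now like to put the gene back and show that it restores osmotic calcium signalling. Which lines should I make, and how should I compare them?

Hold off on complementation, because the parent may have no response to restore. Wall-deficient cells can lack hypo-osmotic spikes even with your gene intact, although one might expect them to stretch more. Half-strength buffer is also too mild even for walled cells.

1. Test the unedited parent beside a walled wild type as described below. The link to the wall rests on little evidence, and its mechanism is unsettled.
2. Load both dyes biolistically, wait two hours, and pick motile cells.
3. Perfuse attached cells at 3 ml/min with 5 mM HEPES, pH 7.4, 1 mM KCl and about 300 µM free Ca²⁺.
4. While imaging at 3-5 frames per second, change abruptly to deionized water plus 50 µM CaCl₂.
5. Compute green/red for each cell body, excluding flagella. Apply Savitzky-Golay smoothing with window 5 and order 2, then divide by an asymmetric least squares baseline.
6. Call an event when two or more consecutive values exceed 1.03, and check unstimulated recordings for false calls. Spikes are only about 6% high, so a 10% criterion would hide most of them.
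7. Validate the assay. Expect half to two-thirds of walled cells to spike repeatedly within a minute. EGTA or 10 µM ruthenium red should largely prevent this.
8. Challenge silent wall-deficient cells with 120 mM NaCl. A spike shows that the dye works, although it says nothing about their ability to sense dilution.
9. If the parent is silent on dilution, cross or remake the knockout into the walled background. Then compare wild type, knockout and complemented knockout in that background.
10. Image enough cells to make silence informative. With no responders among n cells, the 95% upper limit is about 3/n, so you need around 60 to bound the fraction at 5%.

Your figure supports a role for the channel if a responsive parent loses its spikes on knockout and regains them on complementation.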